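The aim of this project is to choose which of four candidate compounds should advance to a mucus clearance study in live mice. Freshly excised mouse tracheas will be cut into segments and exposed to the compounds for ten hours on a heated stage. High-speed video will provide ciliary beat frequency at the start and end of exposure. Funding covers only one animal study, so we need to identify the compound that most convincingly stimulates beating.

Segments will be dissected and held at 37.5 °C in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, without added calcium, magnesium or buffer. Omitting glucose lets beating slow. Including it raises frequency by roughly a third, so change from baseline could promote an inactive compound. We will instead rank compounds by treated frequency divided by same-animal vehicle frequency at ten hours. Because evidence for this bath is limited, a full-length pilot will check drift, flow, viability and pH. Compounds requiring extracellular calcium or controlled pH will be tested with calcium or buffer.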